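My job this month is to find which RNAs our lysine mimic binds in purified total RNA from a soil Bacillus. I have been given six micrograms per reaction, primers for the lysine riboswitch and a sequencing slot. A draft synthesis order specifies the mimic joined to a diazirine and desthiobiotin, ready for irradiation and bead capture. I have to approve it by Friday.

Above all, I must keep desthiobiotin out until irradiation is finished. The tag or its linker may cling to unrelated RNA, and crosslinking those contacts could mask the riboswitch in sequencing even if free mimic competes well. I will order a small diazirine-alkyne probe, crosslink, and then click on desthiobiotin azide. Losing perhaps half my RNA is worth the cleaner capture. A matching probe without the mimic will be my sequencing baseline. The evidence covers only one ligand, so I will first check riboswitch recovery against two unrelated transcripts by qPCR.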